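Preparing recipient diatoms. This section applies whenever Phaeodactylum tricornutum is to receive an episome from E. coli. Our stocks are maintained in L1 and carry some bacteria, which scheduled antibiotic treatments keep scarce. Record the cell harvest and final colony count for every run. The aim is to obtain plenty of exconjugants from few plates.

The important detail is that the bacteria are scarce. At that level, withholding organic nutrients to starve them needlessly sacrifices diatom yield.

1. Examine the stock microscopically. Reduce heavy contamination before continuing, since LB could encourage overgrowth.
2. Pour ½×L1 plates containing 1% agar and 5% LB for both growth and mating. Although the diatom photosynthesises, growing it with LB gives around double the harvest, and those cells give around double the exconjugants, number for number. Adding LB only at mating misses both gains.
3. Incubate lawns for four days in the light at 18°C, then look again to confirm that bacteria have not taken over.
4. Bring the harvest to 5 × 10⁸ cells/mL and use 200 µL per mating. A constant input makes runs comparable.
5. For a new strain, another species or a freshly cleaned stock, also grow lawns without LB and mate both sets at matched density. This practice rests on limited work with one strain, so the gain may differ.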